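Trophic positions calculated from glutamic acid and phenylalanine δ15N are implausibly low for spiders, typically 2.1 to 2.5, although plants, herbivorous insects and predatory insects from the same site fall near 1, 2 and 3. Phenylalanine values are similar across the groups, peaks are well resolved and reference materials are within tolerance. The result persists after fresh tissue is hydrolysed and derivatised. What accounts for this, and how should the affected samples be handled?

The likeliest explanation is that the usual trophic discrimination factor, 7.6‰, is too large for spiders. They appear to raise Glu minus Phe by only about 1.9‰ over their diet, so the standard equation places them about 0.75 too low. External digestion and guanine accumulation may be responsible, but the mechanism is unsettled. Similar phenylalanine values argue against a different baseline, and the repeat preparation and standards argue against procedural error.

Further routine reruns will not help, and the samples should be retained and handled as follows.

- Recalculate with the spider factor applied to the final step only, since the lower steps fractionate normally. For a C3 food web, TP = 2 + (Glu − Phe + 8.4 − 1.9)/7.6, giving about 2.9 to 3.3 here. Keep the standard equation for the insects.
- If confirmation is needed, check one spider's glutamic acid peak by GC-MS, since exact coelution can look well resolved.
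- Compare alanine, leucine, proline and bulk δ15N with those of the predatory insects. Similar values support ordinary predation and the use of other amino acids with their own constants. Uniformly low values suggest generally weak discrimination or, less plausibly, substantial pollen or nectar feeding.

Report the measured values and equation alongside the corrected positions, which will still be low where spiders eat other spiders. The factor is approximate, particularly for web builders, so propagate a standard deviation of about 1.4‰ on it. For a firmer value, measure discrimination in spiders reared on known prey. Tuning the factor to give 3 would be circular.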